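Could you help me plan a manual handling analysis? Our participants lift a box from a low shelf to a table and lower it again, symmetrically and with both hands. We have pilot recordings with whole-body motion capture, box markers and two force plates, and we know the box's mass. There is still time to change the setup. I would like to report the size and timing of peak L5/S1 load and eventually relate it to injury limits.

A box's weight moves between surface and hands gradually. The usual force per hand, F = −(m/2)(a − g), with box mass m, acceleration a and gravity vector g, assumes full hand support even while the surface is helping. It is therefore unreliable in the first and last quarters of handling, just where spinal load tends to peak. Peaks may be up to about 25% too high, early at pickup and late at placement. Welding a box model to the hands won't solve this.

1. Since peaks are your goal, fit six-axis load cells to the handles and record them simultaneously with the plates. This change matters most.
2. Use the box markers to transform the forces, moments and application points into laboratory coordinates. Apply them as external loads throughout the cycle. Leave the box's mass out, or you will count it twice.
3. For the pilot data, use the formula and locate pickup and placement from the box's vertical trajectory. First movement need not mean full hand support.
4. Cut each handling phase into quarters and extract early and late peaks separately. Consider modelled peaks in the outer quarters provisional.
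5. Inspect the vertical pelvis residual, the artificial force that balances the model. Its peak and root-mean-square (RMS) should be under 5% of the peak and RMS net external force, respectively. Watch the peak especially, because RMS can pass despite a spike, and distrust spinal loads at any spike.
6. Report mid-phase loads more confidently, but never as the task maximum. Label unverified transfer peaks as uncertain in size and timing and probably high, and validate them before using injury limits.

The evidence is limited and labs disagree, so process some instrumented trials both ways to see your own error. The 25% concerns simulated resultant force rather than measured compression, and is not a correction factor.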